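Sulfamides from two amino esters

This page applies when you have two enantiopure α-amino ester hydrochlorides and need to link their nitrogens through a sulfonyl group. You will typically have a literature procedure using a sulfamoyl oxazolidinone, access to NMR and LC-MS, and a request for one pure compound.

1. Keep heat and base apart. Together they can produce diastereomers, even under published oxazolidinone conditions, probably by α-deprotonation.
2. Heat one hydrochloride with sulfuryl chloride (3.3 equivalents, acetonitrile, 60 °C, 24 hours, gas trap), because this activation needs no base. Isolate the crude sulfamoyl chloride.
3. Add its partner in ice-cold dichloromethane, then triethylamine. Allow just 30 minutes at room temperature to limit base exposure.
4. Treat doubled NMR signals as possible diastereomers and measure their ratio, since mass cannot distinguish them. Evidence is thin, so check either route.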